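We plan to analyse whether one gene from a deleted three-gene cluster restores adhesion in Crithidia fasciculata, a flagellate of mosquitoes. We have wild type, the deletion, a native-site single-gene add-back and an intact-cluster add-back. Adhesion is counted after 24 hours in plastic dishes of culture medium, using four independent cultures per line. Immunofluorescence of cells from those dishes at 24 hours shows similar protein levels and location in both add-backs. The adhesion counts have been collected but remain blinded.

A hasty verdict of "not sufficient" can blame a gene for a construct that made no protein where it was needed. That risk arises when expression is confirmed in culture and development is scored inside an insect, where protein may be missing despite detectable transcript. Here, staining and adhesion come from the same dishes at the same hour. The protein is known to be present under the assay conditions, so the standard analysis applies and no mosquito dissections are needed.

We will calculate the adherent fraction as attached cells divided by attached plus swimming cells, treating each independent culture as one replicate. After unblinding, we will estimate how each add-back differs from the deletion and from wild type, with 95% confidence intervals.

If both add-backs restore adhesion, we will report that the single gene is sufficient in this background. If the intact cluster restores it while the single-gene line stays near the deletion, we will report that the gene alone is insufficient. An intermediate value will be described as partial rescue. These conclusions will apply to adhesion under the culture conditions tested.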